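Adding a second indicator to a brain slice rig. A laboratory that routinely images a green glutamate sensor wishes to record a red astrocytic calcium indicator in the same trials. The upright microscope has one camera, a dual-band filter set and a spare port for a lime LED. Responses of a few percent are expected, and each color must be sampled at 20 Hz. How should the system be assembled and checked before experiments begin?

Alternate the two LEDs on successive frames, running the camera at 40 Hz. Fit the lime LED with an exciter matched to the filter set's second excitation band, and combine it with the blue through a longpass dichroic near 500 nm. Each LED needs its own single-band exciter. Lime LEDs also emit near 425 nm, which can leak through an exciter and excite the glutamate sensor during red frames. Add a 450 nm longpass to the lime arm unless the existing optics are verified to block violet.

Gate the LEDs from the camera's all-rows-exposing output, starting with 10 to 15 ms pulses, and crop until readout fits within the 25 ms frame. Record both triggers and set resting brightness near half of saturation. Run each LED alone to confirm that the other's frames stay dark.

The main hazard is that blue light also excites red indicators, whose emission passes through the dual-band filter into the glutamate frames. A large astrocytic transient can therefore mimic a response of a few percent. Image slices expressing each indicator alone at the final settings, first confirming that the green-only slice leaves the red frames near background. Then measure the fraction appearing in the wrong channel, and subtract it after background removal and before calculating ΔF/F. The red-only slice also reveals blue-light photoswitching, which affects jRGECO1a and is largely avoided with jRCaMP1a or jRCaMP1b.

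Finally, record unstimulated trials to measure bleaching and noise, aiming for noise below 0.5% per region, and stimulate an unlabeled slice to check for intrinsic signals. If crosstalk rivals the glutamate response, use an image splitter with separate emitters, at the cost of half the field.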